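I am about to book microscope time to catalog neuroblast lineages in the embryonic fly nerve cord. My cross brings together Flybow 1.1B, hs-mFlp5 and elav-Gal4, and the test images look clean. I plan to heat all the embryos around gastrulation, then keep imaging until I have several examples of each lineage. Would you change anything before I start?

Yes, divide your embryos between two shock times. Heat some at stages 5–8 to capture early neuroblasts, and the rest at stage 11 to capture late ones. Colors seem to switch after delamination, often once the neuroblast has already divided, so extra imaging under your current plan would mostly repeat the early lineages. Many clones will also be missing their oldest cells, so identify them by location and remaining axons, and regard counts as lower bounds. The evidence for this timing is indirect, so track what each cohort yields and retime shocks for scarce lineages.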